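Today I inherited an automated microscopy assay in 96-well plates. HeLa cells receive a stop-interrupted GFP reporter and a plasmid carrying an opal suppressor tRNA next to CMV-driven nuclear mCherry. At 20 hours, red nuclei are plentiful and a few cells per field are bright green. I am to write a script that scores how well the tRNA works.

Averaging the intensity of green objects could mislead me. A strong Pol II cassette beside a Pol III gene can leave severalfold fewer responding cells, while those remaining glow normally and the marker looks fine. I will divide green cells by all live cells, segmented independently of mCherry, and report intensity separately.

Before judging the tRNA, I need copy-matched wells with a marker-free tRNA plasmid, both alone and with mCherry supplied separately. Flipping the cassette probably won't help. Evidence across cell lines is lacking, so those wells will be my check.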